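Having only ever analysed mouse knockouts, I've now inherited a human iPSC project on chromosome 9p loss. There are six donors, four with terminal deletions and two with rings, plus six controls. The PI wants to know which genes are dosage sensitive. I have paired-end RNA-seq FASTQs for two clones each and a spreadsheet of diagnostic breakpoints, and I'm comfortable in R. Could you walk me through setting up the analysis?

First establish what each ring clone actually carries. Rings can lose or gain large segments despite unchanged banding, or be replaced by a duplicated normal 9, restoring dosage. Request karyotypes and SNP arrays from the sequenced harvest, taking copy number as 2 × 2^L, where L is the segment's calibrated log2 ratio. Keep intermediate values continuous. Diagnostic breakpoints should serve for the terminal deletions.

Meanwhile, convert the breakpoints to GRCh38, align with STAR and count with featureCounts. Plot expression relative to controls and allele balance along chromosome 9. Chromosome-wide loss of heterozygosity with normal expression suggests that rescue, while reduced, imbalanced blocks suggest further loss. Without matched DNA, ring labels stay provisional, since deriving them from expression is circular.

Use filterByExpr, TMM and limma-voom, with donor as the duplicateCorrelation block, since sibling clones aren't independent. Model each 9p gene against its copy number, adding sex and batch where estimable, then repeat without the rings.

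Rank by fold change and confidence interval: log2 values near -1 indicate proportional loss, and values near zero suggest buffering. Reduced expression alone doesn't establish harm, so prioritise using gnomAD constraint and ClinGen.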